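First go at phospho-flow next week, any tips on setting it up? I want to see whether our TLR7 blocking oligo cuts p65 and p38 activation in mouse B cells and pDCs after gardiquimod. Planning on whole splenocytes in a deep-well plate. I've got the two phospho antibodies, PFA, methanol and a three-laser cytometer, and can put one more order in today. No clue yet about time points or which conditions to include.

Run a time course first: 0, 15, 30 and 60 minutes with 1 µg/mL gardiquimod. Rest two million splenocytes per well for an hour at 37°C, then add oligo (1 and 3 µM) 30 minutes before stimulating.

Include unstimulated, blocker-only, control-only, gardiquimod-only and gardiquimod plus control oligo wells, with CpG-B with and without blocker for specificity. Stagger starts, then fix together directly in 2% PFA for 10 minutes. Wash, add ice-cold 90% methanol for 30 minutes, wash twice and stain, including fluorescence-minus-one controls.

Today, order whichever you lack of a backbone-matched, CpG-free scramble of your blocker, CpG-B, Fc block, B220, CD19 and a pDC marker such as BST2. The usual 15-mer control for IRS661 can itself stimulate mouse pDCs. Whichever control you use, check that it leaves both phospho signals unchanged, with and without gardiquimod.

Test the surface antibodies through methanol beforehand, since it damages some epitopes, and add PE or APC conjugates afterwards. Collect around 1,000 pDCs per sample and compare median fluorescence.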